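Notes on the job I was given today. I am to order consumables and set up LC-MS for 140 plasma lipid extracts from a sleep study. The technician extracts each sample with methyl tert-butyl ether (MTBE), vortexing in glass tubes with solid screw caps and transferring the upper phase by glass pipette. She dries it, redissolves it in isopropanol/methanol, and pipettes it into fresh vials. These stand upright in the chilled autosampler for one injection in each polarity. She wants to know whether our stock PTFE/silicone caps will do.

MTBE and silicone in the same request make me pause, so I should recall when they cause trouble. It happens when a syringe repeatedly pierces a vial that is also vortexed. The PTFE facing fractures, solvent washes the silicone behind it, and polysiloxanes flood the extract. For that work I would use unbacked PTFE discs, with a conical side-port needle to avoid coring them.

Does solvent ever wash a punctured septum here? All the vortexing happens under solid caps, and the transfers are made by pipette. The MTBE has been dried off before the sample reaches an injection vial. That vial is pierced twice, but it stands still, with the liquid well below the cap. The extract has no route to the exposed silicone.

These are ordinary injection vials, then, and PTFE/silicone suits them. Resealing is useful too, because it limits evaporation between the two injections. I will order our stock caps, keep the existing needle, and run the batch with the usual extraction blanks and pooled quality controls.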